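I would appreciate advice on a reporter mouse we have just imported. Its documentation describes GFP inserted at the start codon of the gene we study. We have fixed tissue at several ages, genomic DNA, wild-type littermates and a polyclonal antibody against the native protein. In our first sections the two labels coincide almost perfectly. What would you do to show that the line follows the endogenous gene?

I would begin by finding out whether your antibody sees the reporter itself. Some constructs keep a short native fragment fused to GFP, which can produce perfect overlap even in the wrong cells. Nobody knows how common this is, so check your own line.

Compare single confocal planes from both genotypes, including at high gain for faint endogenous signal. Be suspicious if staining leaves its normal compartment and mirrors GFP.

Next, amplify and sequence from the 5′ untranslated region into GFP, and compare the translation with the immunogen. Express any fusion in cultured cells and stain it alongside plain GFP.

If the fusion reacts, abandon the overlap and pick an independent cell-type marker. Pair it with the native protein in wild types and with GFP in age-matched carriers. For each pairing, divide the double positives by each label's total. Both fractions should agree between genotypes, including when native expression changes. That supports fidelity at the population level.

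If the reporter lacks the antibody's epitopes and staining looks normal, keep your original approach.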